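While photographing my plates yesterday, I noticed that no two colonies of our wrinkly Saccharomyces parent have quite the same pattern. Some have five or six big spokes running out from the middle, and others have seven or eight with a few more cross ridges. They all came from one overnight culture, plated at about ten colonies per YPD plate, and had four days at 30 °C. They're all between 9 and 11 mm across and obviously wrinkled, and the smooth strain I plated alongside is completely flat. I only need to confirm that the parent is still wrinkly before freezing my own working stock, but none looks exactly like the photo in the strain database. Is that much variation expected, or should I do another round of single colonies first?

That much variation is expected, and I'd go ahead and freeze your stock. Every colony is clearly wrinkled, they're all about the same size, and your smooth control is flat, which is all the confirmation you need.

The ridges form as the growing colony buckles and folds, so tiny differences in early growth and in the agar beneath it affect where each one appears. Genetically identical colonies therefore share a general style but differ in their spokes and cross ridges, and another round of single colonies would give you the same spread again. The database photo shows just one of those outcomes, probably with a different batch of medium, colony age and lighting as well.

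For the stock, grow a fresh YPD overnight at 30 °C from the culture you tested, or from a typical, well separated colony on these plates if that culture is gone. Mix 0.7 mL with 0.3 mL of sterile 50% glycerol to give 15% final, and put it at −80 °C. Wrinkly strains often clump and settle, so vortex well just before pipetting. Make two or three vials and leave one untouched as a backup. When you need cells, scrape a little from the frozen surface without thawing the vial.

These strains can throw off smooth variants with repeated passaging on rich medium, so start each experiment from a fresh streak of the frozen stock. When you first revive it, judge only the isolated colonies at four days, because crowded ones stay small and often look smoother. If you ever see a fully smooth colony or a smooth wedge, simply pick from a uniformly wrinkled one instead.

Keep yesterday's photos with your stock record, along with the medium, plating density and age. They show the normal range under your own conditions, which makes them a better reference than the database picture.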